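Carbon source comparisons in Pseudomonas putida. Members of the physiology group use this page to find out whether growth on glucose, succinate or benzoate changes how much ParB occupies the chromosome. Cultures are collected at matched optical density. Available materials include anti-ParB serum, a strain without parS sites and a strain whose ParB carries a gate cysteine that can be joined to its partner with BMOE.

1. Run anti-ParB ChIP-qPCR, because cross-linking reports conformation. In Bacillus subtilis, much chromosome-associated ParB is apparently open and yields almost no gate dimer.
2. Keep CTP hydrolysis intact, since blocking it can produce closed clamps off DNA and overstate loading.
3. Calculate recovery over input at each parS site, its flanks and a distant locus. Compare with the strain lacking parS in each medium to account for background.
4. Before interpreting any P. putida cross-links, compare cells with and without parS, because the B. subtilis behaviour may not carry over.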